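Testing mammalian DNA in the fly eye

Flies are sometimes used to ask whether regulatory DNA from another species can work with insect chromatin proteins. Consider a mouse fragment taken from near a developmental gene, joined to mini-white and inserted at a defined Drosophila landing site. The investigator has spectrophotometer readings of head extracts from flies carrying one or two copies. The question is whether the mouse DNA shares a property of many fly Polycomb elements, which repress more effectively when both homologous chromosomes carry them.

This property, pairing-sensitive silencing (PSS), must be judged against what a second reporter copy does without the fragment. Gene dosage suggests a doubling, but at some landing sites mini-white yields several times that much pigment. A fragment can therefore silence substantially while its homozygotes remain darker than its heterozygotes.

The reporter's excess is termed pairing-sensitive activation, although pigment cannot separate true activation from a nonlinear response to expression. Its size has not been widely characterized and must be established for each reporter and site.

Begin by inserting an otherwise identical reporter, lacking the mouse DNA, at the same position. Collect heterozygotes and homozygotes of both lines, all of one age and sex, and prepare replicate extracts of 30 to 50 heads. For each zygosity, divide control pigment by test pigment. This repression index exceeds 1 for repression and falls below 1 for activation. Then compute:

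PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote).

Propagate the errors of all four terms. A score close to 1 means little or no PSS, whereas one clearly greater indicates PSS. If the test line doubled and the control rose tenfold, the score would be 0.5/0.1, or 5, despite the ordinary appearance of the test line. Present the four pigment values and both indices, since either zygosity can move the score, and treat values near background as imprecise.

Next, cross both lines into a Polycomb mutant background, including transgene homozygotes because heterozygotes may not respond. Darkening confined to the test line supports Polycomb dependence. Repeat at several sites, each with its own control, since one negative site cannot exclude activity. Any mutated versions should be compared at two or more sites where the intact fragment scores strongly.

Random insertions lack a matched control and cannot be scored this way. Even a high score describes only the adult fly eye and leaves the fragment's role in the mouse open.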